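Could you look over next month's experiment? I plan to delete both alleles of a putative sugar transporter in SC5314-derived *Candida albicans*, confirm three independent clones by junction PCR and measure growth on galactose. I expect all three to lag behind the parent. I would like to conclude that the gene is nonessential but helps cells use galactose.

Sequence all three clones alongside their immediate parent before measuring growth. In this background, every recovered null can lose heterozygosity across most of the target chromosome, as happens at *KSR1*. Junction PCR misses that, and three such clones would establish neither of your claims.

At sites heterozygous in the parent, plot alternate reads divided by total reads. Runs moving from about 0.5 to 0 or 1 show the loss. Describe extensively affected clones as viable in an altered background, and rest your galactose conclusions on clones that keep parental heterozygosity without other suspect changes.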